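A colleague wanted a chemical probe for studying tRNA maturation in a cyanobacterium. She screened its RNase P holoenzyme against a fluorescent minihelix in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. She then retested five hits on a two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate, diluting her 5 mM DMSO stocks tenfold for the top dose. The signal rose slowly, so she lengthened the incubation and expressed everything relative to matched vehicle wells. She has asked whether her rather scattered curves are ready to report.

They are not ready, because the DMSO has probably suppressed much of the cleavage in every well. Solvent tolerance depends on enzyme, substrate and buffer together. RNase P can withstand around 30% DMSO with a minihelix in high magnesium and salt, yet only about 2% with a pre-tRNA-like substrate at lower ion concentrations. Dividing by vehicle wells defines whatever activity survives as 100%, and a longer incubation does not remove the inhibition. These limits rest on a few bacterial assays, so she should measure her own as follows.

1. Run the mimic in the follow-up buffer with 0, 0.5, 1, 2, 5 and 10% DMSO and no compound. Divide each initial rate by the solvent-free rate, and accept only levels that give a ratio near one.
2. Work out the required solvent percentage as 100 × top dose / stock concentration. Her 0.5 mM dose from a 5 mM stock requires 10%. If that level unexpectedly passes, she can keep DMSO.
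3. Otherwise, remake the stocks. A 2% ceiling would require 25 mM. If the hits will not dissolve at that strength, dissolve fresh solid in PEG 200, which can support this kind of assay at 10% final concentration. Check solubility and repeat the titration with PEG.
4. Repeat the curves with equal solvent at every dose, reading within the linear phase in that solvent. Include solvent-free wells alongside the vehicle wells.
5. Verify cleavage and inhibition on a denaturing gel, because fluorescence can produce false hits.
6. Before calling any hit a probe, test for direct binding to the enzyme, dose-dependent displacement of substrate, and binding to the substrate RNA alone.

She should report each new IC₅₀ with its substrate, buffer and solvent, since potency may move considerably in either direction from the screen.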